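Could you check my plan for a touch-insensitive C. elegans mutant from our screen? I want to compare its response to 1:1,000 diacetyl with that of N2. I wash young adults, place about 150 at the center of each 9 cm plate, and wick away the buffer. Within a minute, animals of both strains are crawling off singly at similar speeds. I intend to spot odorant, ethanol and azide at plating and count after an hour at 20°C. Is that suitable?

Yes, it is. Presenting odor at plating becomes unfair when washing leaves one strain clumped, as it does for about 15 minutes with mec-4. That strain then begins navigating after the gradient has aged. Your two strains both move off singly within a minute, so they meet the same gradient and need no settling period.

Proceed with your one-hour assay. Put 1 µL of diluted diacetyl on one side and 1 µL of ethanol on the other, with 1 µL of 1 M sodium azide at each spot. Run the strains side by side at 20°C, with replicate plates on several days.

At the hour, count paralyzed worms in equal areas around the two spots and calculate (odor − control) / (odor + control). Note what fraction of each population was trapped, since an index resting on a few animals is unreliable. Include plates with ethanol on both sides, which should score near zero, and try several dilutions before drawing a general conclusion about sensitivity to diacetyl.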